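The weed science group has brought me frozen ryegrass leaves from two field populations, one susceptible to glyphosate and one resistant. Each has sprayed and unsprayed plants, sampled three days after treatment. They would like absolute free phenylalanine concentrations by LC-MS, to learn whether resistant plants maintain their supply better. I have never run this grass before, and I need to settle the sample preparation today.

A quick run with our water partition could credit the sprayed plants with phenylalanine they never contained. Glyphosate can raise arogenate, and about half of it turns into phenylalanine without buffering. If the populations accumulate different amounts, the error would look like biology. A labelled phenylalanine standard wouldn't warn me, since it follows only losses.

What matters most is pH, followed by separating the two compounds before detection. Here is my plan.

1. I'll extract 30–40 mg frozen powder on ice for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. I can make the label from prephenate and ¹⁵N-aspartate with prephenate aminotransferase.
2. I'll spin at 20,000 × g for 5 minutes at 4 °C.
3. For every 175 µL supernatant, I'll add 75 µL chloroform and 135 µL cold 1% 2-amino-2-methyl-1-propanol at pH 10.
4. I'll vortex for 5 minutes, repeat the spin, and freeze-dry up to 250 µL of upper phase.
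5. I'll redissolve it in 100 µL of 80% methanol with 1 mM NaOH.
6. I'll run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.

In negative mode, m/z 164.071 may appear twice, because arogenate also converts within the spectrometer. Both peaks fragment as phenylalanine, so the standard's retention time must decide. The later peak gives me a sensitive arogenate measurement.

To check, I'll divide moles of ¹⁵N-phenylalanine at phenylalanine's retention time by moles of label added, correcting for aliquots and recovery. I want 0.05 or less. That fraction times the original arogenate pool estimates the false phenylalanine remaining. I must correct arogenate with its own label, as it recovers at best half as well as norvaline.

The evidence for severalfold bias comes from a few Arabidopsis samples, and ryegrass may differ. I'll also prepare aliquots with water and no NaOH, watching for higher phenylalanine and lower arogenate.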